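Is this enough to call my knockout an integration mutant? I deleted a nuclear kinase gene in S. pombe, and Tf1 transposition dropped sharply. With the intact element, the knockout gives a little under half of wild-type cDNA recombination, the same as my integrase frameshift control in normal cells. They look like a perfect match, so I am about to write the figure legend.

No, that match leaves you roughly a third short. Integrase protein boosts recombination even when it cannot catalyze integration. Your knockout encodes it and the frameshift lacks it, so a pure integration block should give about two-thirds of wild type.

Run several active-site mutants alongside your knockout, confirming that they make stable protein and cannot integrate. Divide the knockout's recombination frequency by their mean. A ratio clearly below 1 suggests a defect earlier in the cycle or in recombination itself, although integration could be impaired too.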